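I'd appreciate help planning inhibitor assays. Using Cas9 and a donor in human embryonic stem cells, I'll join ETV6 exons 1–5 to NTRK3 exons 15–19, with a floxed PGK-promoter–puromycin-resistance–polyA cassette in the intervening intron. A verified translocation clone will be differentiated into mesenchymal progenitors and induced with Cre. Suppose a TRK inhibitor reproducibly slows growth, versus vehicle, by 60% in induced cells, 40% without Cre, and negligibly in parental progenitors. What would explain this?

The informative comparison is between the uninduced clone and the parental cells. The clone already carries the translocation, with the ETV6 promoter upstream of the NTRK3 kinase exons. Cre only removes the cassette, so the uninduced state is silent only if that cassette stops production of the fusion transcript.

As described, it has no splice acceptor to capture transcripts arriving from ETV6. Its PGK promoter drives a separate resistance transcript, and a single polyadenylation signal within an intron is an unreliable stop because splicing competes with cleavage. Polymerase can read through, allowing ETV6 exon 5 to splice to NTRK3 exon 15 and discarding the cassette with the intron. The resulting mRNA is the same as that made after Cre. The cassette may lower its abundance, but even partial expression of a constitutively active kinase could give substantial drug sensitivity. The 40% and 60% responses need not be proportional to expression.

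Off-target toxicity fits poorly, because parental progenitors are barely affected. A clonal or differentiation difference, such as dependence on native TRK signalling, is possible, but it would have to create sensitivity to this particular drug by coincidence. Expression from the fusion gene already present is much more economical.

The likeliest explanation is that the cells make ETV6::NTRK3 without Cre, and excision raises its expression further. The uninduced cells are therefore not a fusion-negative control, and the 20-point difference understates the fusion's contribution. Before the inhibitor assays, all three populations should be tested by RT-qPCR across the exon 5–exon 15 junction and blotted for fusion protein and phospho-TRK, with and without drug. Parental or non-rearranged sibling progenitors, including Cre-treated ones, should supply the negative baseline. A true off state, particularly during differentiation, would need a validated stop cassette with a strong splice acceptor and multiple polyadenylation signals, or a design in which Cre creates the rearrangement itself.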